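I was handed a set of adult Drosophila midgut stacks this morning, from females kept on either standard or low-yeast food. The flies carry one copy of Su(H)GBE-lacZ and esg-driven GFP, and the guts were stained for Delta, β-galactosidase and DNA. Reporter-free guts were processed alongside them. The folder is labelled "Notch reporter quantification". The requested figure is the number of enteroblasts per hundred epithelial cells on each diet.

What matters most is identifying enteroblasts reliably, and Su(H)GBE-lacZ does that well. It causes trouble when someone wants Notch activity in stem cells, whose low baseline it leaves at background. For that question I would need E(spl)mβ-lacZ, with Notch RNAi to confirm that the faint signal disappears. This figure is an enteroblast count, however, and stem cells enter only the denominator, through their DNA stain. I will use the stacks I have.

1. I will confirm that both diets were imaged in the same gut region with the same settings, then mask the diet labels.
2. I will use the reporter-free guts to establish background and choose one β-galactosidase threshold that picks out clearly labelled cells.
3. I will segment epithelial nuclei in three dimensions so that each is counted once, leaving out the surrounding muscle.
4. I will score a cell as an enteroblast when it is positive for β-galactosidase and GFP and negative for Delta. Since β-galactosidase is stable and can linger after differentiation, large GFP-negative enterocytes will not qualify even if they retain some stain.
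5. I will compare the automatic calls with hand counts in several stacks, paying attention to touching pairs that may have merged.
6. For each gut, I will divide the enteroblast count by the total epithelial count and multiply by 100.
7. I will restore the labels, plot one point per gut, and estimate the difference between diets with a confidence interval, treating guts as the replicates.
8. I will move the threshold modestly up and down to see whether the conclusion holds.

The legend will state how enteroblasts were defined and give their frequency on each food. No new crosses are needed, so I can begin segmenting today.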